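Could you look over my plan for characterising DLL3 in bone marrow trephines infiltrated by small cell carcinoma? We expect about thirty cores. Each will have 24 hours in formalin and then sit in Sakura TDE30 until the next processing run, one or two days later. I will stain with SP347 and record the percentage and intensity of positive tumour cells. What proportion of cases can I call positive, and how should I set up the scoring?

Change the decalcifier first. In formalin-fixed cell blocks, 24–48 hours in TDE30 weakens true, granular cytoplasmic DLL3 staining. It can also give negative cells false membranous staining, although that observation is unquantified and confined to A549 cells. Nobody can yet say whether trephines behave alike.

For long soaks, use Kristensen solution, a 1:1 mix of 8 N formic acid and 1 N sodium formate at pH 2.2. Cell blocks lose no detectable staining over that period.

Then test your process. Fix known negative and low-positive tissue in formalin for 24 hours and halve each piece. Decalcify one half for your longest permitted time and leave the other untreated. Stain both with SP347 and a negative reagent control.

New staining in the negative means false positives, and a match in the reagent control suggests detection background. Fading in the low-positive makes weak and negative scores unreliable.

If neither tissue changes, score normally and calculate your proportion. Otherwise, hold membranous-only, weak and negative cases and request better-preserved tumour.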